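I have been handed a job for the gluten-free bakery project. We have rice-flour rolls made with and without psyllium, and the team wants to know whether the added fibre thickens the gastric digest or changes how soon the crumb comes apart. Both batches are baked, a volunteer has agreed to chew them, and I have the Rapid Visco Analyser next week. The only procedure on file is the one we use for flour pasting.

Flour goes in as a slurry, but my rolls will go in as sticky wads in watery fluid. The paddle could push a wad around that smooth cup without dispersing it. If the recipes differ in cohesion, I might then report a mixing difference as a fibre effect.

I need something stationary for the wad to hit. A trimmed paddle would probably just give it more room, so I will use the standard one and attach three vertical plastic baffles to the wall. Each will measure 1 × 1 × 50 mm, and they will stand 120° apart, taking the tightest clearance from 1.9 mm to about 1 mm. I must test the attachment in warm acid and check for rubbing.

After rejecting the volunteer's first three boluses, I will determine bolus dry matter for both recipes. Each run needs 3.1 g divided by that fraction, so a fraction of 0.40 would call for 7.75 g. I will bring this to 25% solids with water and dilute it 1:1 with gastric fluid, including pepsin and acid to reach pH 3.

The programme will be 120 minutes at 37 °C and 120 rpm, with readings each second from the outset. These settings are not proven for psyllium rolls, so I will inspect a pilot for material riding on the paddle, alter speed or baffles if necessary, and then freeze the setup for randomised triplicates.

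Final baseline viscosity will answer the thickening question, in relative terms because I have changed the geometry. For breakdown, I will note when spikes vanish from the raw trace. They probably come from pieces catching at the strips, though they cannot tell me how many or how large. As an independent check, I will neutralise each digest with bicarbonate and wet-sieve it that day through meshes from about 3 mm to 0.25 mm.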